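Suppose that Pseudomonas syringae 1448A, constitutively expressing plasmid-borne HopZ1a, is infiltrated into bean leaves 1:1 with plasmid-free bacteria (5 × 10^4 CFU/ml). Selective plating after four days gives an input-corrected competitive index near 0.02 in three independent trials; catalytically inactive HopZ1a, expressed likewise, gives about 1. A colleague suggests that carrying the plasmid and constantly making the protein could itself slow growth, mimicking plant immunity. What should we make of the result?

A competitive index compares how two strains multiply in the same leaf, so it registers any handicap, including the cost of maintaining a plasmid and making an extra protein. For that cost to explain this result, it would have to appear with inactive HopZ1a too, since that strain carries the same vector and makes an almost identical protein in the same way. Its index is about 1. The burden your colleague suggests is therefore negligible beside the roughly fiftyfold deficit seen with the active effector. The same control shows that ordinary plasmid loss is not appreciably lowering the selective counts.

The result means that HopZ1a strongly restricts 1448A growth in bean, reproducibly across three trials, and that the restriction requires its catalytic activity. This is the pattern expected when the plant detects the effector's acetyltransferase activity and mounts effector-triggered immunity. At this low inoculum, the two strains mostly form separate microcolonies, so the local defence holds back the HopZ1a producers while their plasmid-free competitors keep growing.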